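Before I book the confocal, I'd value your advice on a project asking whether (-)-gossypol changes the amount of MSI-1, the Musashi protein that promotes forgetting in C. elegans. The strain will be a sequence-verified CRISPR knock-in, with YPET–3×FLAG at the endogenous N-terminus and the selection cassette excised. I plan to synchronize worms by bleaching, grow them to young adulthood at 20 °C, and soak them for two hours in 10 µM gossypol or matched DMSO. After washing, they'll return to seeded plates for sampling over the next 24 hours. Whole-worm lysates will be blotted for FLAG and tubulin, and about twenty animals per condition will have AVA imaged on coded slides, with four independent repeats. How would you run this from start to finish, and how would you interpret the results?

The obvious reading is that FLAG and YPET signals will track MSI-1 abundance, since you've tagged the endogenous gene. Could the tag mislead? It might shift baseline stability, but both groups share it, so it would have to alter the drug response itself, and nothing suggests that. Other tissues could mask an AVA change on the blot, but your imaging covers that.

So I'd split each synchronized culture between treatments and sample at, say, 0, 4 and 24 hours after washing. Blot equal worm numbers within the linear range, normalizing FLAG to tubulin. Image AVA at fixed, unsaturated settings, using untagged worms to establish background. Then calculate drug-to-vehicle ratios at each time, with confidence intervals based on the four repeats.

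A consistent shift in both assays means a widespread change, while a shift in AVA alone suggests a local one. Ratios near one wouldn't surprise me, because gossypol can block Musashi's RNA binding without removing the protein. The straightforward reading of these signals as MSI-1 abundance holds, so book the confocal.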